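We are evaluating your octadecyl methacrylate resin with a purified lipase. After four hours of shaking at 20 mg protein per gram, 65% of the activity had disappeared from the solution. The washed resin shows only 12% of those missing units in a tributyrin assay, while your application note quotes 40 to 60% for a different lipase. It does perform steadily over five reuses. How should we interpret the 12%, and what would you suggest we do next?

The 12% most likely reflects limited access of tributyrin to the bound lipase, so it need not mean that the other 88% is inactive. Emulsion droplets enter the pores poorly, enzyme near the surface consumes the substrate first, and the released butyric acid lowers the pH inside the beads. Five steady reuses suggest a stable preparation, and the 40 to 60% for another lipase is not a target yours must meet.

The quickest test is to gently crush some wet resin and assay it beside intact beads, with vigorous stirring and pH control. A marked increase indicates diffusion limitation. Then try loadings of 2, 5, 10 and 20 mg/g. If the expressed percentage rises as loading falls, choose the lowest loading that gives adequate units per gram, or use smaller beads.

Some of the missing units may also never have bound, making 12% an underestimate. Shaking with a carrier can inactivate dissolved enzyme even when a control without resin stays stable. To see whether this affects your lipase, measure protein in the supernatant and washes, blanked against buffer shaken with resin, and check for precipitate, which would count as bound. About 13 mg/g should have bound if adsorption explains the whole 65%. Report yield from protein, and recalculate the 12% as units on the resin divided by (mg bound × starting U/mg). If the unbound enzyme's U/mg has fallen, try loading at a lower temperature with gentle rolling and no foam, and keep whichever method gives more units per gram.

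A good starting condition is 10 to 25 mM phosphate at pH 7, without detergent, which competes for the surface. If the resin has dried out, wet it with ethanol and rinse thoroughly with buffer first.

If none of this helps, your lipase may bind in a less active conformation or orientation. Try a less hydrophobic support, such as a butyl resin or octyl agarose, with covalent attachment to an epoxy resin as the fallback.

Before changing supports, try the present preparation in your intended reaction and compare product formed per gram over several cycles. Tributyrin is hydrolysed so quickly that it can considerably understate how useful the resin will be with a slower substrate.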